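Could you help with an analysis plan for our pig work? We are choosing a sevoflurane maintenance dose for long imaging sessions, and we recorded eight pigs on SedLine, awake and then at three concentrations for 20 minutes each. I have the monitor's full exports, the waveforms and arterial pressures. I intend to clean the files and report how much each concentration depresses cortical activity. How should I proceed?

A nearly flat EEG can be labeled artifact in an animal that is perfectly still. This sometimes happens in dogs on SedLine, yet heavy suppression can also pass almost unflagged. For unknown reasons, their average artifact at peak suppression tends to exceed the awake level with sevoflurane and fall below it with isoflurane or propofol. That evidence is thin and may not transfer to pigs.

Above all, do not clean by artifact percentage alone, because you could delete your deepest periods.

1. Align artifact, suppression ratio, muscle activity and raw EEG.
2. Read the flagged stretches. Keep nearly flat ones with quiet muscles and acceptable impedance as probable suppression, and check their dose and arterial pressure. High muscle activity suggests movement, and poor impedance suggests an electrode fault.
3. Calculate 100 × suppressed time / total time from the waveform, including unflagged stretches, and compare it with the monitor's ratio.
4. Summarize each pig at each concentration before averaging.
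5. Report the data lost per concentration and your results with and without exclusions.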